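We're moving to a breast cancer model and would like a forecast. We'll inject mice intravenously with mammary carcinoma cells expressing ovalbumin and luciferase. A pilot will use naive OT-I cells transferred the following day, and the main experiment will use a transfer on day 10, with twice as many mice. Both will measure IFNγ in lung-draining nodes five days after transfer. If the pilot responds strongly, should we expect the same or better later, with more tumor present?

Your pilot falls in the wake of the setup procedure, while the main experiment falls well after it. Transient conditions created by a procedure can make a pilot a poor guide to the settled state. In your case, dying injected cells may activate antigen-presenting cells for the pilot only. You could overestimate the later response, then mistake its weakness for a technical failure.

I would be prepared for good recognition and little IFNγ. Established melanoma lung nodules can give exactly that, even when small, stable and absent from the node, and their good day 1 response is probably an injection artifact. Even for melanoma the reports are mixed, so for mammary cells this is a suspicion to check.

Add a day 10 transfer to the pilot, along with unchallenged recipients. At each transfer time, take some mice at 24 hours for CD69 and others at five days for IFNγ, after five hours with peptide. Size the main experiment from the day 10 result.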